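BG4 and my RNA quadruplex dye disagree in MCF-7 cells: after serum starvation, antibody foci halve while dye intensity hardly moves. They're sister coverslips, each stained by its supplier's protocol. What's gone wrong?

Probably nothing has gone wrong, as the two stains measure different things. BG4 binds both DNA and RNA quadruplexes, and standard protocols mostly show nuclear DNA foci. These rise in S phase, so halving after serum starvation is plausible with no change in RNA quadruplexes.

I'd check these in order:

1. The targets may differ. Rescore your images with nucleus and cytoplasm separated. If the loss is nuclear, confirm with DNase and a 30-minute pulse of 10 µM EdU, comparing EdU-negative cells across conditions.
2. The metrics may differ. Foci counts fall sharply when spots dim below a threshold, whereas total intensity includes diffuse and nucleolar signal. Measure both stains the same way in the same compartment.
3. The protocols may preserve different material. Fix both in 4% formaldehyde for 10 minutes, permeabilise identically and use RNase-free blocking reagents. Keep the coverslips separate, since the probes can compete.
4. The dye may be mostly background. Check that RNase A plus T1 and competition with pyridostatin reduce it, and lower the concentration if they don't.

The fair comparison is RNase-sensitive cytoplasmic signal for each probe. If they still disagree, test a few candidate transcripts by BG4 RNA immunoprecipitation and qPCR before claiming a change.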